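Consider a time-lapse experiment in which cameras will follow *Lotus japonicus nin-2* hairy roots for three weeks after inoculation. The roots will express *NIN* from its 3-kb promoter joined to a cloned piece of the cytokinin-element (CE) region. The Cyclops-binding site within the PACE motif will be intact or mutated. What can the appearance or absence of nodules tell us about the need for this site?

Each recorded nodule reflects the whole construct, so write the outcome as N(length, site). Rescue establishes only that N(short, intact) exceeds zero. Finding N(short, mutated) at zero then says nothing certain about N(long, mutated), which the claim of necessity also depends on.

Here they can differ. At 1 kb, mutating PACE or its Cyclops site seems to eliminate nodules, going by photographs rather than full counts. At 5 kb, PACE mutants still make nodules. Therefore film the 5-kb pair, score formation apart from infection, and judge the site's necessity there.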